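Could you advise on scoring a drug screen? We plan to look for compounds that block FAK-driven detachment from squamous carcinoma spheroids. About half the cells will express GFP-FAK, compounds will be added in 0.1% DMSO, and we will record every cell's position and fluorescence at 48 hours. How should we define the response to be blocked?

Each well will contain seemingly untreated cells that are nonetheless exposed to the treatment. Use something responsive as a reference and you cancel the signal. Embryo microscopists meet this with dextran, a supposedly passive tracer that collects at the spindle and masks protein enrichment there.

Your equivalent is the GFP-negative population, which, on largely qualitative evidence, supplies most of the escaping cells. Scored against them, FAK would seem to suppress detachment, and a drug that stopped their escape could seem to worsen it.

Since the negatives can carry the phenotype and reverse your score, take the baseline from separate GFP-only spheroids of matched size and transfection efficiency, given the same compound or vehicle. Subtract their detached fraction from the test value for all cells, positives and negatives. Rank compounds by how much they reduce the all-cell difference.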